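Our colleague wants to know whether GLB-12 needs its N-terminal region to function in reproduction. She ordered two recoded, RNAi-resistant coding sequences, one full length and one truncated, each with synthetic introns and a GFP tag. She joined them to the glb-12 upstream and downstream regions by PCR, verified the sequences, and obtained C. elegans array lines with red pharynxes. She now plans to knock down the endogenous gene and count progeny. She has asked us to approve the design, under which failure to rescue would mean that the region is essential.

Remake both sets of lines with the native glb-12 introns co-injected as PCR fragments before counting any progeny. These flanks drive expression in the somatic gonad only when the native introns are present, and the synthetic ones in her recoded genes do not take their place. A truncated protein that was never made in that tissue could look just like one that cannot function. Neither correct sequencing nor a red pharynx distinguishes the two.

Her existing cassettes can be used as follows.

1. Check the reporter that established the expression pattern, and obtain a full genomic version as the positive control.
2. Amplify three short pieces of genomic DNA, containing intron 1, introns 2 and 3 jointly, and intron 4. Purify each piece.
3. Combine one rescue cassette at 25 ng/µL with all three pieces at 2–6 ng/µL apiece and myo-2p::mCherry at 2.5 ng/µL. Include the pieces in the total when calculating carrier DNA.
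4. Use the same fragment concentrations for the full-length gene, the truncation, and any later variant. Omitting them from one would confound protein function with expression.
5. Recover several lines per construct and image at least ten animals from them. Compare GFP in the somatic gonad with the genomic reporter and with her present lines, which serve as controls without fragments. Signal in other tissues is not evidence of success, and some mosaic animals should be expected.
6. Run the RNAi experiment with lines whose gonadal expression is confirmed.

The imaging is essential because the fix has not been quantified. The fragments probably act by joining the same array as the cassette, but neither that mechanism nor the relevant intron has been established, so she should drop none of them.

Failure of the truncation becomes informative once the full-length gene rescues and both proteins are visible in the target tissue. If she moves to single-copy insertions, she must put the introns inside the inserted DNA.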